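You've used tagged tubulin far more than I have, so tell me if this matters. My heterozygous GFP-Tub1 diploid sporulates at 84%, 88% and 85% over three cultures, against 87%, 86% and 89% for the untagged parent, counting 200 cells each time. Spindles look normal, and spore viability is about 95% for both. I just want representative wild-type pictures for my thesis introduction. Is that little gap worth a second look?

No, that gap isn't worth a second look. Your averages are about 86% and 87%, and a count of 200 cells has a standard error of roughly two and a half percentage points from sampling alone, so the difference is well within counting noise. With normal spindles and 95% spore viability in both, the strain is fine for representative pictures.

Go ahead and take them. As a starting point, sample hourly from about four to eight hours in sporulation medium for SK1, or later for slower backgrounds, to catch both divisions. Stacks at about 0.3 to 0.5 µm spacing through the whole cell make good maximum projections, and a brightfield image gives you the outline. Mount live cells just before imaging, and focus in brightfield to spare the GFP. In the legend, say that they are wild-type cells heterozygous for GFP-Tub1, and include a scale bar.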